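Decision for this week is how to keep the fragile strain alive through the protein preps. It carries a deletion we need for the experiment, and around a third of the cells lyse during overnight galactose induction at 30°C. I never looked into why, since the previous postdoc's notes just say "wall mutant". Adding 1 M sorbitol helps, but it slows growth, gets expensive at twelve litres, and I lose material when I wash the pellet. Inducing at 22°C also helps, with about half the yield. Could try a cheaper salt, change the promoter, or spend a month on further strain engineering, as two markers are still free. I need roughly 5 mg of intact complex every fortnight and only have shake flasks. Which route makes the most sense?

I'd keep the strain and promoter, and try a shorter induction at about 25°C with KCl as the support. Meanwhile, run this fortnight's prep at 22°C, which you know helps. If that already gives 5 mg, or does with a few more flasks, you can stop there.

1. Run a 50 mL pilot at 22, 25 and 30°C with no support, 0.3 M KCl or 0.5 M KCl, plus your sorbitol condition. The higher KCl dose is nearly the osmotic equivalent of 1 M sorbitol at 37 g per litre instead of 182. Salt can slow growth on galactose, so include it from the preculture and test before scaling up.

2. Grow in 2% raffinose, add 2% galactose at an OD600 of about 0.8 to 1, and sample at 4, 6, 8 and 16 hours. If lysis comes late, harvesting earlier may be the whole fix.

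3. Score lysis with methylene blue in matching osmotic support, but choose by intact complex per litre from a small pulldown. Include uninduced and empty-vector galactose cultures to see whether the culprit is the deletion alone, the sugar or the expressed protein.

4. Stop washing in anything dilute, since osmotic shock is the likely cause of your pellet losses. Spin at about 3,000 g for 10 minutes, then skip the wash or use cold buffer with matching KCl. Freeze with protease inhibitors, and allow for carried-over salt in the lysis buffer.

If salt is poorly tolerated, try 0.5 M sorbitol at 25°C, using food-grade material to cut the cost. Change the promoter only if galactose itself causes the trouble, using TEF1 or TDH3 for a harmless complex, or an estradiol-inducible system in glucose for a toxic one.

I'd leave the month of engineering until last, because you don't know what needs correcting and a suppressor could undo the effect you need from the deletion. Look up the deleted gene in SGD first, as any known salt sensitivity would favour sorbitol. If it does come to engineering, check the "wall mutant" label by comparing Zymolyase digestion and intracellular glycerol with the parent under your induction conditions, since pressure from retained glycerol can also cause lysis that sorbitol rescues. Slow digestion with high glycerol would make multicopy FPS1, which encodes the glycerol export channel, worth a small trial.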